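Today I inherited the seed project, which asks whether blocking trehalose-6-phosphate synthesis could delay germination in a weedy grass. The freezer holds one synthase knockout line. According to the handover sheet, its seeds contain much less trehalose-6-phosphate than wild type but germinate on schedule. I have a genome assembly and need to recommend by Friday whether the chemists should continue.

I cannot reject the family yet, because a paralog making little of the total could control germination. In Acinetobacter baumannii, one PPK1 supplies much of the polyphosphate while the other governs biofilm. I will search the assembly by protein similarity, obtain a mutant of each copy, and score metabolite and germination separately, keeping lines with normal metabolite levels. If none germinates late, I will combine mutations. Findings elsewhere are mixed, and the bacterial pattern may not extend to plants, so I must check it here before advising anyone to stop.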